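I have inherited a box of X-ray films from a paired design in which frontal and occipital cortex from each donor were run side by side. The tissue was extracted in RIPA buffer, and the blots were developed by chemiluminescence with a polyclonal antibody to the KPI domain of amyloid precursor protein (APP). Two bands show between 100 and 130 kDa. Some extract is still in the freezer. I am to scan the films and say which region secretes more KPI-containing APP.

I need to identify those bands before scanning. In cortex, anti-KPI can detect something near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise, possibly immature APP or its relative APLP2. Pairing will not cancel it if it varies by region. The evidence is thin, so I will run leftover extract with both cleavage-specific antibodies and measure only the upper KPI band that aligns with their upper signals. Because RIPA also extracts full-length APP, which migrates there too, these films give me pooled APP-KPI. Comparing secretion will take the cleavage-specific blots.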